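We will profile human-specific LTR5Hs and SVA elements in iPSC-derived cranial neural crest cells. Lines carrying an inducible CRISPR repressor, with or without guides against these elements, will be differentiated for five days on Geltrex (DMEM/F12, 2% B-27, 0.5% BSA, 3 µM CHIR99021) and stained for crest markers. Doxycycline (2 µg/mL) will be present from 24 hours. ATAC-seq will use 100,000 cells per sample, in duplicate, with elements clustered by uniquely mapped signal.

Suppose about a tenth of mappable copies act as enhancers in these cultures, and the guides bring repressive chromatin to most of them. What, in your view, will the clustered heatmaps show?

Your heatmaps will record where Tn5 can reach DNA and the resulting fragment can be assigned to one locus. An active copy should be accessible, and KRAB-induced heterochromatin should reduce that access. Four days of doxycycline is ordinarily enough. If no copies were active, you would see mostly blank rows, plus some neighbouring peaks that changed little with guides.

The main thing that could hide signal is sequence similarity. These young copies lose many internal reads under unique mapping, especially across the SVA tandem repeats. To erase the active cluster, however, nearly all informative fragments would have to disappear. Junction fragments and internal variants should preserve signal among mappable copies, particularly with paired reads and the roughly 1 kb LTR5Hs. The same losses apply to both lines, so they should distort the shape more than the comparison.

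Two things could add signal. An unrelated promoter or enhancer beside a silent copy could place it in an accessible cluster, but its peak would be offset and usually less responsive to guides. Also, dCas9 binding can open a small patch of closed chromatin. To reverse the result, that opening would have to rival an enhancer despite the attached KRAB domain, which is unlikely.

I expect the no-guide heatmaps to show a small accessible group, roughly a tenth of mappable copies, above a large group with little signal. The accessible group may split into several clusters according to which edge carries the reads, with gaps over poorly mappable interiors, and it may include some open copies that are not enhancers. With guides, most of those rows should fade substantially, a minority should persist, and the closed majority should stay largely unchanged. Keep the same row order and colour scale for both lines so that the loss is visible.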